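Dear colleague,

Two bands, barely a kilodalton or two apart, can appear when infected cells are blotted for the cell-death protein gasdermin D. Only one matches the pore-forming fragment, but different antibodies recognise both. Agreement between tests means little when they share a blind spot, and measuring the pair together overstates activation.

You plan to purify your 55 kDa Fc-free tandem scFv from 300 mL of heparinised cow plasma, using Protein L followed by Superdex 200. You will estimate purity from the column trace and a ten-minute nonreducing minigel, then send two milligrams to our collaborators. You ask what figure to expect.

Both your tests sort by size, so a near neighbour could fool them together, much as the second fragment fools both antibodies. Expect a flattering figure, and perhaps less product in the tube than you promised.

Protein L's reputation for ignoring bovine immunoglobulin is unreliable with plasma. Its eluate can contain IgG, albumin–product complexes and a kappa species of about 50 kDa that follows your monomer.

Your fragment's lack of Fc is the very reason to add Protein G before sizing. Load in PBS, pH 7.2, and keep the flow-through, leaving IgG bound. Then look for remaining kappa chains by silver-staining 500 ng per fraction on a fully run 8% gel. In reduced samples they should fall to about 25 kDa. Blot for albumin too, and send only the cleanest monomer fractions.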